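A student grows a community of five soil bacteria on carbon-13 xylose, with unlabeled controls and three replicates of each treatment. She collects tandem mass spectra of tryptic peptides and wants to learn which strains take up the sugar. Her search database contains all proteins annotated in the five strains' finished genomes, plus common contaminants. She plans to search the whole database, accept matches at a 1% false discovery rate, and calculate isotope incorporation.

Question 1: When does searching everything and filtering afterward go wrong?

It fails when the database contains de novo predictions. Wrong same-mass variants, fitted to the spectra, can displace true peptides, and later filtering cannot restore them. Such databases need strict score filtering first.

Question 2: Does that apply here?

No. Her entries come from finished genomes of every member, so none was fitted to her spectra.

Question 3: What should she do?

She should proceed as planned, running a tryptic search of the complete database and quantifying each strain's labeling.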